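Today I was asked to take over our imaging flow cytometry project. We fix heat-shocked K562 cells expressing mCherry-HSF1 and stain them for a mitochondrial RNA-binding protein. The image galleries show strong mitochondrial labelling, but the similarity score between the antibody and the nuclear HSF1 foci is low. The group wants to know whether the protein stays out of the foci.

Collecting more events will not help if this antibody misses its target inside foci, which can happen despite excellent staining elsewhere. Anti-mCherry would only check penetration.

I need foci known to contain the protein. I will express a GFP fusion without the mitochondrial targeting sequence, preserving the epitopes, and apply our antibody with a far-red secondary. In each channel I will divide focus intensity by neighbouring nucleoplasm after background subtraction. Our negative counts only if the antibody follows GFP enrichment in those foci. Otherwise, recruitment remains an open question.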